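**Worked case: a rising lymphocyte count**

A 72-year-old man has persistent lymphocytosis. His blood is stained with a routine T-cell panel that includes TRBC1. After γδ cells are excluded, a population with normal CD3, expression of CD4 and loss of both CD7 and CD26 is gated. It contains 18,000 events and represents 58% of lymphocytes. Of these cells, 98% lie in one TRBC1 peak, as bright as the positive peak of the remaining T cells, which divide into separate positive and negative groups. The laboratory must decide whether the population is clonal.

A TRBC1-only result becomes unreliable when the evidence consists of a dim subset lying between the negative and positive peaks. Such subsets often arise as artefacts, including in benign blood, and remain indeterminate until assessed by independent gating with dual TRBC1/TRBC2 staining or by another clonality assay.

In this case the peak matches the brightness of normal positive cells. There is no dim subset to resolve, and the ordinary percentage reading applies.

First, confirm that the gate was set without TRBC1 and holds at least 200 events. Next, use the two groups of residual T cells to place the boundary for positivity. Finally, compare the positive fraction with the locally verified threshold, conventionally 85%. At 98%, this population comfortably exceeds it.

Report an aberrant, TRBC1-restricted CD4+ population comprising 58% of lymphocytes, consistent with a clone. Adding TRBC2 is unnecessary for that conclusion. The size and phenotype raise concern for a neoplasm, whose classification requires morphology and clinical findings.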